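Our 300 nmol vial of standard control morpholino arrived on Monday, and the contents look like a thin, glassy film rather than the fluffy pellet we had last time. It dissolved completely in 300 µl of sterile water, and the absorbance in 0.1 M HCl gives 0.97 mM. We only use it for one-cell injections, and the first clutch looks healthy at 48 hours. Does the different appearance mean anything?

No, the appearance doesn't mean anything is wrong. Morpholinos are supplied freeze-dried, and the same material can end up as a fluffy pellet or a compact, glassy film, depending on how it dried and whether it picked up a little moisture afterwards. A film can be slower to dissolve, but yours went into solution completely.

Your measurement settles the question of quantity. Dissolving 300 nmol in 300 µl should give 1 mM, and 0.97 mM is within ordinary pipetting and spectrophotometer error. You also measured it the right way, since the acid unstacks the bases and gives an accurate reading. With a healthy clutch at 48 hours as well, there is no reason to run more tests or ask for a replacement.

Carry on at your usual dose, matched to that of your experimental morpholino. You can treat the stock as 1 mM, which for the standard control is roughly 8 ng per nl, because a 3% difference is much smaller than the variation between injections.

A few habits will keep the stock in good condition:

- Store it tightly sealed at room temperature, as chilling and repeated freezing can bring morpholinos out of solution. Parafilm around the cap or a humid box limits evaporation.
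- If it has been cold, looks cloudy or starts blocking needles, heat it at 65°C for 5 to 10 minutes, vortex and let it cool. Spin it briefly before loading the needle.
- Make working dilutions in a separate tube with sterile, DEPC-free water or your usual injection buffer, so that you open the stock less often.

Write the date and 0.97 mM on the vial, and mark the liquid level. If you come back to it after several months, a repeat reading will show whether it has become more concentrated through evaporation or lost material from solution.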